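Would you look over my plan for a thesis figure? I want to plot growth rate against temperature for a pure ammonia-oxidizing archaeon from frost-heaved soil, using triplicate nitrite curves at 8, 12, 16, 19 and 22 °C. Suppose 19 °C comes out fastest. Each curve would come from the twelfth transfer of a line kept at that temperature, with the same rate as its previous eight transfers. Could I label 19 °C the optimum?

Yes. The fastest nitrite curve can mislead when a cold-adapted soil archaeon has just been moved to a warmer temperature, because its rate there can fall over later transfers. Your curves would come from lines with long, steady records at their own temperatures, so they already represent sustained growth.

Fit the straight portion of ln(nitrite) against time for each bottle, and plot the mean slope and standard deviation at each temperature. With the highest mean at 19 °C, label it the optimum among the five temperatures tested.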